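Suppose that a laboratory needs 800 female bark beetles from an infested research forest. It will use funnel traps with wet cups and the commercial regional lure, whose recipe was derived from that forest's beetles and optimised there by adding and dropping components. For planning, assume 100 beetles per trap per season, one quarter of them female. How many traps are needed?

Escape from the traps is a common concern, but wet cups retain the catch.

The calculation leans on a stock attractant, and such products can disappoint because populations differ in their chemical signals. That probably explains why New Brunswick spruce beetles come roughly four to eleven times as readily to a locally matched blend of MCOL, seudenol and spruce terpenes as to the standard Atlantic lure containing frontalin.

For that problem to arise, the recipe must depart from what the target population uses. This one was built from the target population's own output, and the value of each component was tested on the spot. The commercial lure is already the local blend, so buy it as planned. Each trap should yield 25 females, and 800 divided by 25 gives 32 traps for one season.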